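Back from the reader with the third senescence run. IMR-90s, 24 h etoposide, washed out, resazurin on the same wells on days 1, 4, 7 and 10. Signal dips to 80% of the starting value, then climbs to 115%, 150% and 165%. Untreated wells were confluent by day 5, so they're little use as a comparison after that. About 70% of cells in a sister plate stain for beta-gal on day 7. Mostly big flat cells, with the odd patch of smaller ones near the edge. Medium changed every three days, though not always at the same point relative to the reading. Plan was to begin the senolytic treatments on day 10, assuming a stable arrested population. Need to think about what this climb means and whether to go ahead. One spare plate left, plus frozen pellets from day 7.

The climb is probably mostly senescent cells getting bigger and reducing more resazurin each, but those patches of small cells could be escapers. A doubling from day 1 that is levelling off fits enlargement, though 70% beta-gal leaves room for both. Irregular feeding adds noise too. I'll hold the senolytics for two days and check, because dividing cells would mask selective killing.

The spare plate is best spent on a 24-hour pulse of 10 µM EdU in a few wells, with Hoechst and some proliferating cells as a positive control, imaging edges and centres separately. The day 7 pellets can give p21, lamin B1 and cyclin A against growing cells, but won't exclude a dividing minority.

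If EdU is below about 5% and the patches are negative, I'll go ahead. If only edge wells have labelled patches, I'll drop those. If they're widespread, I'll re-induce with 48 hours of etoposide at around 20 µM, seeding evenly and subconfluently, or use 10 Gy irradiation.

For the senolytics, I'll take a baseline for each well, compare against same-day vehicle wells and use nuclear counts as the endpoint, with freshly seeded proliferating cells for selectivity. From now on, every resazurin reading gets fresh medium and the same incubation time, 24 hours after a feed.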